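When you measure mycorrhizal water uptake from root-exclusion compartments, you might expect mesh with soil packed against both sides to pass water freely. In drying loam, the mesh itself impedes flow, substantially widening the water potential difference across it. The likely reason is that loam shrinks away from the mesh, leaving a partial air gap that hyphae can bridge. Extra depletion with fungi may therefore only restore flow that undivided soil would allow anyway. Mesh may also hide benefits from fungal changes to soil structure.

The barrier can occur with 20-µm nylon mesh in repacked loam low in organic matter, at roughly 12–14% volumetric water content. Quartz sand at about 11–12% passes water freely across the mesh, so the usual assumption holds there. Whether it holds for clays, organic-rich soils, intact field soils or other meshes isn't established.

In loam, fungus-free compartments can stay roughly four to five percentage points wetter than the surrounding pot, and colonized ones about half that. Colonized compartments can match the water content predicted without mesh, while controls match the prediction with mesh. Such a match doesn't prove that hyphae restored flow or rule out a further benefit, because larger mycorrhizal plants also draw more water and the predictions come from a different apparatus.

Whatever the cause, start by calibrating the barrier and measuring the soil separately.

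1. Pack replicate fungus-free cores of your soil, with and without mesh at mid-height. Place tensiometers 1.25 cm above and below that level.
2. Dry the cores at similar evaporation rates across your experimental moisture range. A larger potential difference with mesh reveals a barrier. Tensiometers fail at around −80 to −150 kPa in loam, so treat drier values as extrapolated.
3. Use the retention curve to convert the lower tensiometer's readings into predicted compartment water contents, with and without mesh, at each treatment's pot moisture. Compare both treatments with these baselines. The calibration is working if fungus-free compartments match the prediction with mesh.
4. Remove the mesh from intact colonized and control cores, resaturate them, and measure retention and conductivity by evaporation, allowing 12–15 days. Hyphae may decay meanwhile, masking their effect. Compare the cores at equal water content and at equal potential. Colonized loam can conduct up to roughly three times better at equal low water content yet no better at equal potential, though the gain likely reflects greater prior drying.

If mesh makes no difference, skip the correction over the range you measured. If it does, report depletion against both baselines or describe it as specific to your apparatus, and don't credit the whole treatment difference as a benefit in undivided soil.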